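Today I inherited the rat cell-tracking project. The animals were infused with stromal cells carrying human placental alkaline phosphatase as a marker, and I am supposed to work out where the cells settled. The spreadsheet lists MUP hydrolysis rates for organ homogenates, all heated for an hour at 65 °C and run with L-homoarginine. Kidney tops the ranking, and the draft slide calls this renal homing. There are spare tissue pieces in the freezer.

I can't call that homing yet. Mouse kidney can retain its own phosphatase activity through this treatment, and I don't know whether rat kidney does, so I must measure it. I'll run kidneys from several vehicle-infused rats alongside ours, normalize to protein, and estimate the difference in means with a confidence interval. I'll also test the frozen pieces for human reporter mRNA. Only an excess supported by that independent signal will count as marked cells. Until then, I'll suspect background and label kidney unresolved on the slide.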